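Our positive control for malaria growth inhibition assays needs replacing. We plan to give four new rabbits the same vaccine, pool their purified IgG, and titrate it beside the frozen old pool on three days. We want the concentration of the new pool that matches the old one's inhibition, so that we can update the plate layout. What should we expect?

You are comparing material from separate immunizations, and repeat assays cannot tell you how much such batches vary. Rabbit cohorts can differ two- to threefold in potency per microgram of specific IgG despite identical vaccination. When vaccines are being ranked, that can pass for a vaccine effect.

Your question, however, concerns only these two pools. Any cohort difference is a real property of the reagent that you will pipette, and your titration will include it correctly.

Expect a conversion factor that may well differ from one, in either direction. Go ahead with the side-by-side dilution series, fit four-parameter logistic curves, and read off the concentration of the new pool that matches your present control.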